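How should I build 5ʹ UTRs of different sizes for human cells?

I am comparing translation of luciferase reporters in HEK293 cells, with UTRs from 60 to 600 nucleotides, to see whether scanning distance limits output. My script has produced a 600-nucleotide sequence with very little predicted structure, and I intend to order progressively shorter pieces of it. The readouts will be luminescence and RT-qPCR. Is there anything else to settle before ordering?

Short motifs accumulate with length even when base composition never changes. The expected count is approximately the length multiplied by the frequencies of each base in the motif. Selecting against structure skews those frequencies and can favor cytosine-rich motifs reported to repress initiation in budding yeast. Your series could therefore measure increasing repressor content while appearing to measure distance. Put most of your effort into the first two steps below.

1. Rerun the script with known repressive motifs and upstream start codons disallowed throughout, including constant regions and joins. Rejecting consecutive cytosines is an unvalidated fallback that eliminates the implicated yeast motifs.

2. Use one cap-proximal block of about 45 nucleotides and one start context, inserting length between them. Otherwise, ribosome loading may differ among constructs.

3. Take the longest UTR through cycles of mutation and selection, scoring against pairing and for short-subsequence diversity, until it is nearly unpaired. Use a partition function on the complete transcript, through the 3ʹ UTR, and repeat that calculation for every shorter version.

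4. List motif counts and composition for each size. Include adenine-rich runs, which mildly help translation in yeast and could offset a real penalty.

5. Generate another UTR from scratch for at least one size. Judge its independence against shuffled copies, since skewed sequences can match at over half their positions by chance. Matching expression is reassuring, but cannot reveal a bias your script gives both.

6. Put a stable hairpin, around 20 base pairs, well downstream of the cap in one construct. Scanning-dependent output should drop strongly.

7. Check where transcripts begin, then normalize luminescence to mRNA. If you see a sharp decline, leveling off or recovery, inspect the added sequence and replace suspect stretches with others of equal size.

In yeast, a rough guide is a twofold loss from 50 to 500 nucleotides. Support for that is limited, and human cells may differ in both slope and motifs, so those replacements are your real check. Even a nearly flat curve would not distinguish diffusive from motor-driven scanning.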